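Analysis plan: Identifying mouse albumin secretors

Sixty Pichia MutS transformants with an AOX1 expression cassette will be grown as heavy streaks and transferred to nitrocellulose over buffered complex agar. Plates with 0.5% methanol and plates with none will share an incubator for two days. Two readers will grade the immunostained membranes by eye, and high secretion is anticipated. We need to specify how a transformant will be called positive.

Call a transformant positive when it stains clearly darker than an empty-vector strain on the same induced membrane. That strain will therefore be added to every plate. A difference between induced and uninduced streaks will not be required, because strong secretors can lack one. An albumin-secreting GS115 MutS strain stains as heavily on this agar with no methanol added as with 1%.

Whether our clones share that behavior will be assessed on an extra 0% replica, sealed and housed in a methanol-free incubator. All membranes will be washed free of cells, developed together, and photographed early and late. Contrast that is lost between photographs will be recorded as saturation. Dark empty-vector streaks will halt scoring until the background is resolved.

Omission of methanol will count as a valid negative only for clones no darker than empty vector on the isolated replica. Where those clones stain on the 0% plate in the shared incubator, vapor will be suspected.

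Every positive will advance to a supernatant Western blot, regardless of its uninduced grade.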